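An empty zone around a sulfonamide spot, two days after plating a pool of laboratory E. coli mutants, seems to say that none resists the antibiotic. That reading is premature. Resistant mutants grow so slowly under this drug that the plates need about a week.

Protein droplets invite a similar mistake. Once a solubility tag is cut off, weakly interacting proteins can stay dissolved for many hours before condensing, probably because droplets are slow to get started. An early photograph suggests that they cannot condense. In both cases, a timetable suited to quick responders turns "not yet" into "never".

**Exercise**

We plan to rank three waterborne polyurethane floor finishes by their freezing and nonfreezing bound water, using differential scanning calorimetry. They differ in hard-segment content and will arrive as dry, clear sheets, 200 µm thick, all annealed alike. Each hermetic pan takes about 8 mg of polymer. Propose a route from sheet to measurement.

**Solution**

The signal depends on a change of unknown speed, and an unfinished change can pass for a limited capacity. Water entering the sheet corresponds to colonies growing or droplets forming, and the scan corresponds to inspecting them. An early scan would understate binding, and might rank the finishes by speed of uptake.

Dried acrylic latex gives grounds for concern. Sealing it with water and cycling the temperature straight away yields no freezing bound water peak and about 15–50% less total bound water than a week's immersion, probably because penetration is incomplete. Polyurethanes may differ, so test them.

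Weigh dry pieces and immerse them in excess deionized water for seven days before loading. Weigh spare pieces daily, and if they are still gaining, report results for that fixed soak time. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then integrate the next cooling scan. Include a freshly wetted piece of each finish. If uptake is slow, it should show less bound water, and the ranking must come from the soaked pieces.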